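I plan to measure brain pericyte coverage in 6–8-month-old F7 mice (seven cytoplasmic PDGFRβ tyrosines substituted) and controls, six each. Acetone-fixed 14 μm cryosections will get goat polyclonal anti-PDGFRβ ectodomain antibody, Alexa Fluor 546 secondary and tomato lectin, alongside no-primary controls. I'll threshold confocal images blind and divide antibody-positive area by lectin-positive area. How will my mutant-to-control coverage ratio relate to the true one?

Your mutant-to-control ratio should approximate the true coverage ratio, within the sampling error of six animals per group. A value of 0.6, for example, would mean that mutants retain about 60% of control coverage.

It is natural to hesitate over using the mutated receptor as the marker. To distort the ratio, the mutation would have to impair antibody binding or change receptor abundance enough to move pericyte processes across your threshold. The seven substitutions are cytoplasmic, while your polyclonal antibody recognizes multiple epitopes on the unchanged ectodomain, so recognition should be the same. The F7 allele is also expressed from the native locus, and its substitutions remove signalling docking sites while leaving a full-length receptor at the cell surface. There is little reason to expect surviving pericytes to lose most of it.

You are also measuring area, which is less sensitive to expression than intensity is. Pericytes stain strongly for PDGFRβ, so a moderately dimmer or brighter process will still count as positive, with differences largely confined to its edges. Fine processes missed by imaging, and any shrinkage from acetone, should affect both groups in similar proportion and mostly cancel. Dividing by lectin area accounts for differences in the amount of vessel sampled.

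Use the same acquisition settings and thresholding rule throughout, average the fields within each mouse, and report the ratio of group means with its confidence interval as relative pericyte coverage.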